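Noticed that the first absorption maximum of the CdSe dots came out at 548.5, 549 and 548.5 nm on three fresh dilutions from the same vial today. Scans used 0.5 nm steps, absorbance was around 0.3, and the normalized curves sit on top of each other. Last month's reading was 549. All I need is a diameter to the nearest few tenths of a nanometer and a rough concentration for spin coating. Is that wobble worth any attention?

No, that wobble is a single scan step and corresponds to only about 0.01 nm in diameter. The overlapping curves and last month's reading say the dots are stable.

Call the peak 549 nm, which gives about 3.0 nm on the commonly used Yu and Peng sizing curve. Other calibrations differ by a few tenths, so note which you used.

The matching extinction coefficient is roughly 110,000 per molar per centimeter, so an absorbance of 0.3 in a 1 cm cell means about 3 micromolar dots. Multiply by your dilution factor for the stock, and treat it as good to a few tens of percent. That is plenty for spin coating, where a test film will tell you whether to adjust the concentration.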